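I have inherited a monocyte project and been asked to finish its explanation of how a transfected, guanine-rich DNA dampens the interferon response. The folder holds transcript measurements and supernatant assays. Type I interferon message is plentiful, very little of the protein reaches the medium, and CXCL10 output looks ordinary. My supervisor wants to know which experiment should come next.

I am tempted to let CXCL10 vouch for these cells, but it can stay translated while most synthesis, including interferon's, stops. I need to look at ribosomes directly.

I will compare polysome profiles with control-transfected cells at eight hours, checking viability alongside. Vanishing polysomes would mean global shutdown. After spiking fractions equally with foreign RNA, I will extract, run RT-qPCR, and scale each transcript's 2^(Ct_spike − Ct_target) values to sum to one. CXCL10 moving heavier as IFNB1 moves lighter would show that my reassuring control is an exception.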